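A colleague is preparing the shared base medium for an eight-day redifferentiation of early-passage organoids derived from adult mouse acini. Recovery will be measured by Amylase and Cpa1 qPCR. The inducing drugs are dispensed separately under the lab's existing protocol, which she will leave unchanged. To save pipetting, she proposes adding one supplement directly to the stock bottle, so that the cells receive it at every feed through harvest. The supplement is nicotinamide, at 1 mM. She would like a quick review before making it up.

Exposure right up to harvest is a problem in this system for two particular ingredients. Dexamethasone at 10 µM and picropodophyllin (PPP) at 0.2 µM get redifferentiation going, but if they remain beyond day 4, the strong late gain in enzyme transcripts is lost. Putting either in the common bottle would make it impossible to stop them on time.

Her additive is nicotinamide, however, which belongs in both halves of the culture. Leaving it out reduces acinar recovery. The reason for limiting the two drugs does not extend to it, and supplying it continuously is correct. She needs neither a nicotinamide-free bottle nor an extra timing experiment.

The work can follow the normal routine. She should start with Advanced DMEM/F12 containing B-27, HEPES and GlutaMAX, with no EGF, and add her 1 mM nicotinamide. The rest of the base consists of 1 mM N-acetylcysteine, 0.25 µM CP-673451, 4 µM CHIR-99021, 5 µM DAPT, and 2 µM apiece of tofacitinib, DMH1, IDE1 and JNK-IN-8. These also remain for the full eight days.

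The organoids should come, as usual, from acinar clusters grown in 50 ng/mL EGF, 0.5 µM A83-01, 4 µM CHIR-99021, 0.25 µM CP-673451 and 10% R-spondin1 conditioned medium. After saving a starting RNA sample, she should feed them from aliquots of her bottle, with the two inducing drugs added separately for the first four days. From the day 4 medium change onward, they receive her base as it stands. On day 8 she should harvest and read Amylase and Cpa1, expecting partial recovery. Those are the right endpoints, since a fall in Krt19 or Mki67 would not establish maturation.

The proposal is approved as written. She should add nicotinamide to the stock bottle and keep it in every feed.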